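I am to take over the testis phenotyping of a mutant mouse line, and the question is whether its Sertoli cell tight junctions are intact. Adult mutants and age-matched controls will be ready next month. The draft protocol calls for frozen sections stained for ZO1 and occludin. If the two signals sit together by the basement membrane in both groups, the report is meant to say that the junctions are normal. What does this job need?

It needs a face-on view of the junctions. Basal overlap persists in adult claudin-11 knockouts, whose tubules leak badly and show broken ZO1 when mounted whole. Our line may or may not be similar, and the draft protocol couldn't tell me. From a few mice per group, one testis will go to sections and the other to whole mounts.

I'll air-dry 8 μm fresh-frozen sections for 30 minutes, then fix them in 95% ethanol on ice for 30 minutes and acetone for 1 minute. I'll pair ZO1 with occludin, JAM1 and claudin-3, because the last two lose overlap with it in claudin-11 knockouts.

My whole-mount sequence is as follows:

1. I decapsulate the fresh testis and loosen its tubules in phosphate-buffered saline (PBS).
2. I digest for 5 minutes at room temperature with 1 mg/ml collagenase and wash.
3. I fix with 1% paraformaldehyde and 2 mM CaCl₂ in PBS for 5 hours at 4°C and wash.
4. I permeabilize for 25 minutes with 0.25% Triton X-100 and 0.05% Tween 20 in PBS and wash.
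5. I block for 1–2 hours with 5% bovine serum albumin, 10% fetal bovine serum and 0.1% Tween 20 in PBS.
6. I label ZO1 overnight at 4°C, wash, add secondary for 1–2 hours, wash and mount.
7. I judge continuity blind on confocal projections of the near wall.

Two normal views mean I can report continuous ZO1, and two abnormal views mean sections can screen for the defect. Breaks in mutant whole mounts alone end my reliance on cross-sections for continuity.

For sealing, separate fresh testes get 15 μl (10 μl if small) of 10 mg/ml sulfo-NHS-LC-biotin in PBS with 2 mM CaCl₂ between the tubules. After 30 minutes on ice, I fix, section and stain for biotin.

Our technician asks, "Are you sure this will give us the true picture in our line?"

No. The recipe works on mouse tubules, but handling could break junctions that are merely weak. If controls fragment, I'll troubleshoot. If only mutants do, I'll first try sections grazing undigested tubules, looking for breaks absent from controls. We'll run the comparison, and I'll write "sealed to this tracer" only if biotin stops at the junctions.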